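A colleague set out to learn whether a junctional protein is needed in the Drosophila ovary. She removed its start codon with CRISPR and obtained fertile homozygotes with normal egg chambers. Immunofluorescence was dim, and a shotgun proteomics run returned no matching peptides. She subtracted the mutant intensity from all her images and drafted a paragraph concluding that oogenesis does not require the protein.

Using the mutant as the blank is customary, but it assumes the very absence that needs proving. A transcript without its start codon may still yield protein, probably from a later in-frame ATG, even one behind many out-of-frame ATGs. Shotgun proteomics can overlook the product. As much as roughly 10% might remain, which could be enough for fertility. That figure comes from one mammalian protein, so the level in these flies could be higher or zero.

The essential addition is an independent deletion of the whole gene, with the locus verified and the transcript shown to be absent by qRT-PCR. She should stain deletion (N), start-codon mutant (M) and wild-type (W) ovaries in one batch. Overexposed images will help reveal any junctional signal that the deletion lacks. Mean intensities from unsaturated images give the fraction remaining, (M − N)/(W − N). If M matches N across replicates, her blank was sound.

Meanwhile, she should subtract a no-primary control, label the remainder as possible residual protein, and withdraw the claim that oogenesis does not need it.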